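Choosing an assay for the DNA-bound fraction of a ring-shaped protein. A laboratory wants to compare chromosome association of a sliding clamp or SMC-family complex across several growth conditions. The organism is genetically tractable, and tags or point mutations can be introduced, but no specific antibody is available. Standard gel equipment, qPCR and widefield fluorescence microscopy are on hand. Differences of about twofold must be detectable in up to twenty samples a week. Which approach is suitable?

I would tag the protein at its native locus with a monomeric fluorescent protein and measure the fraction of each cell's signal that lies in foci. Provided the protein forms foci, as clamps and many bacterial SMC complexes do, this should resolve twofold changes, and twenty samples take a day or two.

Use mNeonGreen or msfGFP with a flexible linker of 10 to 15 residues, usually at the N terminus for a bacterial clamp and the C terminus for SMC. Check growth and chromosome segregation in every condition, since some fusions fail only during fast growth, and confirm that the fusion is intact with an anti-tag blot.

Image exponential cultures on 1 to 1.5% agarose pads made with their own medium, within about ten minutes of sampling. Start with exposures of 200 to 500 ms, avoid saturation and keep the settings fixed. Segment at least 200 cells automatically from each of three independent cultures, subtract autofluorescence using an untagged strain, and treat the culture as the replicate. Set the baseline with a loading-defective SMC mutant, expressed as a second copy if necessary, or with cells that have finished replication for a clamp. Record focus number and total fluorescence too, because growth conditions change both fork number and protein abundance.

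Imaging misses bound molecules that are evenly dispersed, so pilot your two most different conditions first. If foci are weak and the binding sites are known, use ChIP-qPCR with a 3xFLAG tag. Start with 1% formaldehyde for 10 to 20 minutes, shear to 200 to 500 bp and report percent input at each locus alongside an untagged control. This gives relative occupancy and suits SMC better than a clamp moving with unsynchronised forks.

In a eukaryote, chromatin fractionation with an anti-tag blot is often simpler. Cysteine cross-linking followed by retention in agarose plugs is best if you need to prove topological entrapment, but it takes much more development.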